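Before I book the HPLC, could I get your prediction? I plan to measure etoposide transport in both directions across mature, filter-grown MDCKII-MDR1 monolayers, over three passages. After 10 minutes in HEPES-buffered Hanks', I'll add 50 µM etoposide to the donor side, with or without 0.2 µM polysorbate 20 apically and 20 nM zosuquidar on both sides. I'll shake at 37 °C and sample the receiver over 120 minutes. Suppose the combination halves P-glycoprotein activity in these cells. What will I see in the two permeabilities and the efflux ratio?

Your HPLC will count etoposide reaching the receiver by any route, so a treatment-induced leak could lower the efflux ratio without touching the pump. Etoposide crosses slowly enough that a modest leak would matter. However, 0.2 µM polysorbate 20 is a few hundredfold below its critical micelle concentration, and 20 nM zosuquidar is far below cytotoxic levels, so damage is unlikely. A leak would also raise both permeabilities, whereas inhibition moves them in opposite directions. If the treatment did nothing, neither would move.

The other issue is that permeability isn't proportional to pump activity. Secretory flux is partly limited by entry across the basolateral membrane, while absorptive flux includes a fixed paracellular component. As a rough illustration, a simple model with equally permeable membranes and a starting ratio of 9 gives a ratio of 5 when pumping is halved. Absorptive permeability rises about 1.7-fold, yet secretory permeability falls by under 10%. Normal paracellular flux would blunt the absorptive gain, without reversing it.

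You should therefore see apical-to-basolateral permeability rise modestly, by less than twofold, and basolateral-to-apical permeability fall, probably by a smaller proportion. The efflux ratio should drop by roughly a third to a half while staying clearly above 1, so net secretion will persist. The ratio will probably be your clearest signal, and a small secretory change would still fit the inhibition you propose. Book the HPLC, making sure it can quantify the early basolateral samples, which may contain only tens of nanomolar etoposide.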